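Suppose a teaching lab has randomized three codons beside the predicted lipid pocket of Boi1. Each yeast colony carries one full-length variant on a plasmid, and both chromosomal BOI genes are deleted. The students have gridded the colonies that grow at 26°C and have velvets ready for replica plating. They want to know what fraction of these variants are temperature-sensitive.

Start with what makes a colony grow. In a simple model, enough Boi1 must bind the membrane, and the bound fraction is L/(L + K), where L is available PI(4,5)P2 and K is the dissociation constant.

Warming may raise a mutant's K, but it also raises L. If K/L climbs too high by 35°C, growth fails. If L catches up by 37°C, growth returns. Counting failures only at 37°C would then underestimate the answer.

It follows that the whole grid must go to 26°C, 35°C, and 37°C at the outset. After two days, calculate:

Sensitive fraction = (colonies growing at 26°C but failing at 35°C, 37°C, or both) / (colonies growing at 26°C).

Confirm candidates against wild type at measured temperatures of 26, 30, 35, and 37°C, repeating any reversals.

Such reversals occur in a few Boi1 alleles, but this explanation is unproven. Students can probe it by overexpressing Mss4 to raise L at the failing temperature. Better growth than with empty vector would support the model.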